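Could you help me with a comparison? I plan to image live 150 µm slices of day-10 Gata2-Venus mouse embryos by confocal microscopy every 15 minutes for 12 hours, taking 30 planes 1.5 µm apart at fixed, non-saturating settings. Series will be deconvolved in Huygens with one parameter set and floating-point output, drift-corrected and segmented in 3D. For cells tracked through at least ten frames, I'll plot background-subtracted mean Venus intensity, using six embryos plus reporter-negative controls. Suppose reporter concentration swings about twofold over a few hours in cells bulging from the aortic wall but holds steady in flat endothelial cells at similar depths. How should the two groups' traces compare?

Flat endothelial cells may be only one or two of your 1.5 µm steps thick, so their segmented volumes will include some blur from outside the cell. They will probably read dimmer and noisier than rounded cells at the same Venus concentration. That bias stays roughly constant while a cell keeps its shape, however, and you are following changes within each cell. It is unlikely to produce smooth twofold swings lasting hours.

The bulging cells should therefore show clear rises and falls of roughly twofold, while the flat cells give nearly level traces with some frame-to-frame jitter. Your fixed settings and floating-point output preserve the relative intensities, and 15-minute sampling easily resolves changes over a few hours. Any bleaching should add a gradual decline to both groups.

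Normalise each trace to its own mean and compare amplitudes embryo by embryo. Ten frames span only 2.25 hours, so the shortest tracks may show a single rise or fall, while longer ones should capture the full swing.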